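Does a protein made in bacteria start out free of phosphate? People testing kinases, the enzymes that attach phosphate, often assume so. Yet it can arrive already modified, probably by the bacterium's own kinases, and the test enzyme gets the credit. A host chosen for convenience keeps its own machinery, which brings me to your proposal.

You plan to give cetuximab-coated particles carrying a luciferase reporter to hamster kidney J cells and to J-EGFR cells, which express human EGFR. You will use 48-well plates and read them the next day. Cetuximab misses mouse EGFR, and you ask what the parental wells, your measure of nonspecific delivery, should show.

You too are counting an untested host as empty, so whatever it contributes will be mislabelled. Your J cells correspond to the bacteria, and hamster EGFR to their kinases. The mouse result cannot speak for hamsters: J cells stain with an anti-human EGFR antibody and can give a cetuximab-blockable signal around 1% of that in J-EGFR, probably through their own receptor. Your particles may differ, but expect a faint signal that could overstate nonspecific delivery.

Please give both lines vehicle, particles, and particles plus free cetuximab. Add the blocker an hour early and leave it in, starting near 80 µg/mL and titrating to a plateau. After subtracting vehicle blanks, take blocked J-EGFR as that line's background, and call the parental signal nonspecific only insofar as it survives blocking.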